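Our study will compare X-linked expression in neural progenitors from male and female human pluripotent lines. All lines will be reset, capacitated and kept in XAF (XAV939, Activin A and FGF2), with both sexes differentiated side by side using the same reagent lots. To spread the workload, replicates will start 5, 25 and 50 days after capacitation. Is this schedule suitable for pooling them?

Internal review: Confounding of sex with batch would be the obvious criticism, but parallel handling answers it.

The schedule, though, treats a running culture as a constant stock, apparently because it retains an inhibitor from the step that prepared it. A prepared state can fade regardless, and then successive replicates become a time course.

Here only the female lines have an inactive X to lose. Wnt inhibition in XAF doesn't secure it, so your first replicate could be mostly intact and your last devoid of XIST. Pooling would tend to inflate both the female excess and its variance.

Bank every line when capacitation ends, and start each replicate from a fresh vial after the same short expansion in E8. XIST lasts to at least about 50 days in that medium, although protection isn't permanent. The difference has no known cause and is documented for just one line, so examine each female culture at banking and before differentiation. Count cells missing both the XIST cloud and the H3K27me3 domain, without penalising XACT alone, which can outlast inactivation. Pool replicates only when those counts are similarly low and nascent RNA-FISH confirms silencing of the relevant genes.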